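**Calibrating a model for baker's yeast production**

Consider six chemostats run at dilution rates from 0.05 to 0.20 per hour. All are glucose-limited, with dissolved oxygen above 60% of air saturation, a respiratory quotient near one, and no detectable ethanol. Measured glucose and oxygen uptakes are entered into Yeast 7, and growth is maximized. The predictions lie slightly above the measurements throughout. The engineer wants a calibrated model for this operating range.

Yeast 7 overpredicts growth when glucose uptake is high relative to oxygen uptake, because it exploits a loop through the unsupported aspartate transporter r_1117. These cultures, however, are fully respiratory and limited by glucose alone, so they never enter that regime. Ordinary calibration is appropriate. Keep both uptakes fixed, vary the ATP maintenance flux, and choose the value that minimizes the summed squared differences between predicted growth and dilution rate. Confirm that the slope is near one and the residuals scatter around zero, then use the model within this range.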